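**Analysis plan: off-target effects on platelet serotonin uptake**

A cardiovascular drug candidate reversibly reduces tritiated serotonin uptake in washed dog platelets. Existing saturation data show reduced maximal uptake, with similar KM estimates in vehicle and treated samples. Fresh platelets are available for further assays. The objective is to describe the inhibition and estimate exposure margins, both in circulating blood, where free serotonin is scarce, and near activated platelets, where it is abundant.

We will measure IC50 separately at low and high serotonin before assigning any mechanism. Each preparation will supply concurrent, complete inhibition curves at 0.05, 1 and 5 times control KM, under initial-rate conditions and with the saturation assay's preincubation.

The primary endpoint will be IC50(low)/IC50(high), with a 95% interval calculated from within-animal log ratios. An interval above 1 will indicate an uncompetitive component. Each exposure margin will use the IC50 appropriate to its serotonin level.

Similar KM estimates cannot justify a single margin, because they are too uncertain to exclude a modest decline. Serotonin enriches inward-facing transporters, so a drug favoring that conformation could have a margin around threefold narrower than assumed. This magnitude is provisional, since it has little experimental backing across compounds or species.

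We will estimate apparent resting and saturated constants from 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). Predicted relative KM will be f + (1 − f)Kiu/Kic, where f is fractional Vmax remaining. KM intervals covering both this value and 1 will be reported as inconclusive.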